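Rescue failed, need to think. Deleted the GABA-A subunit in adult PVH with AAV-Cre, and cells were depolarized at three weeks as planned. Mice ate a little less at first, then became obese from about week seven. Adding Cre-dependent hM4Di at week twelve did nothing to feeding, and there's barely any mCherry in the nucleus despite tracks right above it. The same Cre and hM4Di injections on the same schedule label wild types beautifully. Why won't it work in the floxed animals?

My best bet is that the neurons are gone. Adult PVH neurons can die after weeks without inhibition, at least when the missing subunit is γ2, leaving nothing for hM4Di to express in. That fits the time course: overactive PVH cells suppress feeding at first, then their loss produces the classic obesity of a PVH lesion. Recordings at three weeks only tell me they were alive then. The wild types argue against bad virus, immunity to the second injection or Cre toxicity alone, though Cre could add to the stress.

Less likely, the cells survive but are too unhealthy to express well, or have lost Cre expression. I could also have missed because obesity or an enlarged ventricle shifted the target, although the tracks look right. Either way, the feeding result says nothing about reversibility, since the receptor wasn't there.

I can settle this with the brains I have. I'll run Nissl and NeuN through the PVH and count blind against the Cre-injected wild types, adding oxytocin, GFAP, Iba1 and amplified mCherry staining. NeuN can be weak here and peptides can be downregulated, so I need Nissl to agree. Fewer neurons with gliosis means death, and a negative caspase stain this late wouldn't exclude it. If counts are normal, I'll stain for Cre. If that's absent, I need a Cre-independent hM4Di, and if it's present, I should test delivery with a constitutive reporter.

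If they're dead, more virus won't help. Next time I'll co-inject hM4Di with Cre and test at two to three weeks, when silencing should reverse the reduced feeding. I'll collect three or four mice at three, five, seven and twelve weeks for counts and cleaved caspase-3, ideally with a permanent Cre reporter, to see whether loss precedes weight gain. Overactivity isn't proven to be the killer, so I can test that by suppressing it from the start with co-injected Kir2.1. I'd judge that by survival, since silencing the PVH causes obesity itself. For a chronic model, I'd try heterozygotes or partial knockdown, or NaChBac for sustained excitation, checking survival in each.

Until I have counts, I shouldn't attribute the obesity to disinhibited PVH neurons. Weight alone can't prove death either, because living PVH neurons stuck at high activity stop responding to meals and can also cause obesity.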